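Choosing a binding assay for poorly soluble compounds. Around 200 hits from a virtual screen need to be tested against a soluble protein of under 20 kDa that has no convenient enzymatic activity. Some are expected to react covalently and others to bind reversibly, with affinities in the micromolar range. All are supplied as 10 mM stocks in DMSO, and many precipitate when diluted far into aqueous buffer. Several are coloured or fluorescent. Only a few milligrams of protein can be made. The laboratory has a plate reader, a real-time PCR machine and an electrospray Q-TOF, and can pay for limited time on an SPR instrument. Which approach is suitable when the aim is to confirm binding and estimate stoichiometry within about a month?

Use the Q-TOF, since mass shifts reveal binding and stoichiometry regardless of colour or fluorescence, and the screen needs under a milligram.

First, find covalent binders by denaturing LC-MS after incubating 2 µM protein with 20 µM compound. Then test the rest by native MS, using 5 to 10 µM protein in 100 mM ammonium acetate with 20 to 50 µM compound. Dilute stocks in DMSO, add them directly to protein and centrifuge. Keep DMSO at 1 to 2%, including controls, because it shifts charge states. Use gentle source settings and an unrelated protein to expose nonspecific binding.

Confirm the best 10 to 20 by SPR. Native MS can lose hydrophobic complexes, so thermal shift on the PCR machine is a useful fallback, although it gives no stoichiometry and fluorescent compounds interfere.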